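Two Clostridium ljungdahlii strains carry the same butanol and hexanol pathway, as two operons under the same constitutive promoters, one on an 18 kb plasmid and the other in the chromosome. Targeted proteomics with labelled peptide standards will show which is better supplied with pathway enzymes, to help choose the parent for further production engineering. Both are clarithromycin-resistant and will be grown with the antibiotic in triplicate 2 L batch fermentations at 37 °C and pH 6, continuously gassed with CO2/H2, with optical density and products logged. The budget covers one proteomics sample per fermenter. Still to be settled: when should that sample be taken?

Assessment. Mid-exponential growth is the customary point for comparing constitutive expression, since cells are then closest to a steady state. Here, though, the measurement must identify a production parent, and alcohol formation in this acetogen tends to continue or strengthen as growth slows and acids accumulate. An early sample is adequate only if the ranking it gives persists into that period.

Shared promoters make a regulatory reversal unlikely, because both constructs should respond similarly to growth phase. Continuous gassing and a common pH likewise limit environmental differences. Unequal lag times or growth rates would confound a fixed harvest hour, but the optical density logs allow each fermenter to be sampled at an equivalent stage. None of these argues strongly against the customary choice.

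Retention of the pathway does. An 18 kb plasmid expressing two operons is costly to cells living on the narrow energy margin of CO2/H2. Clarithromycin appears to secure it, but macrolides are much less potent at pH 6, and a single dose may weaken over many days at 37 °C. With the usual ribosome-methylating resistance, daughters that lose the plasmid also inherit temporary protection. Moreover, selection preserves only the marker, so pathway deletions remain free to spread. The chromosomal copy cannot be lost by segregation and probably imposes less burden. The plasmid strain could therefore lead early through copy number, then fall behind as poorly expressing cells accumulate. This is a risk rather than an established outcome, but an early sample would conceal it.

Waiting until the run ends has its own cost, since lysis and proteolysis would blur enzyme supply, and labelled peptides cannot correct for protein lost before harvest.

The sample should therefore be taken as each fermenter enters stationary phase, when optical density first levels off and alcohols are still accumulating. Confidence in this timing is moderately high. As one precaution, a pellet from the same draw should be frozen, so that pathway copy number can be checked if the plasmid strain ranks lower.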